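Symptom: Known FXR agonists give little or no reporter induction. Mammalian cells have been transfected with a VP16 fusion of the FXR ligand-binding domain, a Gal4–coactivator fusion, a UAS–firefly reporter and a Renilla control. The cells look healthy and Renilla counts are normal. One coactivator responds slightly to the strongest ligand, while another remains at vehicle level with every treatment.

Likely cause: The cells may need cotransfected RXR. It is easily omitted because Gal4 provides DNA binding, yet FXR can still depend on its partner for coactivator recruitment. A plausible but unproven explanation is that dimerization is coupled to ligand and coactivator binding, and endogenous RXR cannot support overexpressed FXR.

Switching to a stronger agonist is an unreliable fix. PGC-1α recruitment can remain invisible even with obeticholic acid, and a small SRC1 response to that drug can coexist with false negatives for weaker bile acids.

Remedy:

1. In each well of a 96-well plate, transfect 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–coactivator and about 5 ng RXRα plasmid. The RXR must carry neither Gal4 nor VP16. Include 1 ng Renilla plasmid unless the Gal4 vector encodes it.
2. For every coactivator, compare no added RXR with several doses, since 5 ng is only a starting value taken from transactivation assays. Balance total DNA with empty vector.
3. After 24 hours, apply vehicle, a strong agonist or a weak agonist. Read 24 hours later.
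4. Divide firefly/Renilla with ligand by firefly/Renilla with vehicle for the same mix. Examine the vehicle values too, as RXR may shift them.
5. Adopt the lowest RXR dose with a clear, reproducible response for all ligands and mutants.
6. Replace VP16–FXR with empty VP16 while keeping RXR. An FXR-dependent response should disappear.

If the problem persists: Only now investigate the ligand and its uptake. Obeticholic, chenodeoxycholic and lithocholic acids should not need an added transporter in HeLa cells, but conjugated bile acids may. If only a mutant fails, try a second coactivator and measure dimerization with Gal4–RXR and VP16–FXR.

Limits: The evidence is confined to HeLa cells and two coactivator constructs, so your pilot may show that extra RXR is unnecessary. When you add it, report recruitment in its presence, since RXR may itself contact the coactivator.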